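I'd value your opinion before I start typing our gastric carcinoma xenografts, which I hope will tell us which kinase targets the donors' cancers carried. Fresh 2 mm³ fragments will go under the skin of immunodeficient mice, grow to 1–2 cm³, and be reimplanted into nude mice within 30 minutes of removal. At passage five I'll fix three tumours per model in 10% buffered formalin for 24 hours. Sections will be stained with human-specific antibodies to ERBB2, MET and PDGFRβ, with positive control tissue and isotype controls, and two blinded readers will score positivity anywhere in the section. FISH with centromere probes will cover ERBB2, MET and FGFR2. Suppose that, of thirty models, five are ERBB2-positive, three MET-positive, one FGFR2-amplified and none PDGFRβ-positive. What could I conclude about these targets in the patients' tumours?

My first thought is whether five passages could lose the original amplifications. Subclones can shift, but driver amplifications such as ERBB2, MET and FGFR2 sit in the cancer cells and usually persist, so those positives should be informative.

What doesn't persist is the human stroma. Mouse fibroblasts and vessels replace it within the first few passages, and in gastric carcinoma PDGFRβ is mainly on fibroblasts and pericytes. Your human-specific antibody will miss their mouse replacements. You'd get zero out of thirty even if every donor's tumour had been rich in stromal PDGFRβ, and the positive control would still stain perfectly. Scoring the whole section can't recover cells that have gone.

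So the five ERBB2-positive, three MET-positive and one FGFR2-amplified models probably reflect their donors' cancers, although those frequencies apply to tumours that engrafted. For PDGFRβ, you can say only that the passaged carcinoma cells lack detectable expression. You cannot call the patients' tumours negative, and to find out you need to stain their original surgical or biopsy blocks.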